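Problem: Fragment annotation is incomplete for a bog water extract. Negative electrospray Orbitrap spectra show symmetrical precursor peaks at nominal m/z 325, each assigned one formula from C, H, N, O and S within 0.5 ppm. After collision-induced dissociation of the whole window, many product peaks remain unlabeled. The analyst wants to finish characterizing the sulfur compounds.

Match every measured precursor-minus-product mass, including unlabeled peaks, against reference losses that also contain P, Cl and F, starting at ±0.2 mDa after recalibration. Do this before subformula filtering, which deletes losses that contradict the assignment. Even a symmetrical peak can conceal unresolved ions with these elements, particularly under a CHOS label. If contradictory losses recur more often than decoy losses, flag the peak as possibly mixed or misassigned and reassign it with those elements allowed. Matches are only suggestive, so seek confirmation from isotopologues or higher resolution.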